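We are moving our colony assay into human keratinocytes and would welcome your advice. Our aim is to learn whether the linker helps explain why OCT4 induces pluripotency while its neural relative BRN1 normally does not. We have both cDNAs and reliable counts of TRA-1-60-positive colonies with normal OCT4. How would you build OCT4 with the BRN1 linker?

The usual design trades equal numbers of residues, but a longer donor basic cluster can then contribute an unnoticed charge beside the homeodomain. Lost colonies would be wrongly blamed on the linker.

Define each protein's cluster as its complete arginine and lysine stretch. Make their ends coincide by gapping the shorter internally. Splice BRN1's last residue before its cluster to OCT4's first cluster residue, and tolerate the resulting length.

This advice derives from a single mouse paralog pair, so try ambiguous boundaries both ways, alongside equally expressed wild type, and trust only the shared defect.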